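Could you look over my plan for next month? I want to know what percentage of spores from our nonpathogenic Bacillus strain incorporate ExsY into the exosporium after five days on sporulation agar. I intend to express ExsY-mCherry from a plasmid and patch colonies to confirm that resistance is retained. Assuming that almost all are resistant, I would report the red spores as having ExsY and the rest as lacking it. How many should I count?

That percentage could describe an ExsY-free subpopulation that your construct created the appearance of. Plasmid-borne exosporium fusions leave some spores dark, often a substantial share, even when nearly all are resistant. The reason is unknown. Patching shows that a viable spore carries the marker, but labeling depends on its mother cell, so neither patching nor a larger count solves this.

Change the strain first. Integrate one copy of the fusion at a neutral site, such as the amylase locus, keeping the native exsY promoter and ribosome binding site. Expect a dimmer signal with most spores labeled.

Next, select about 300 spores in brightfield before looking at the red channel. Score them against untagged spores imaged at identical settings. Report the labeled fraction p among n spores, with standard error sqrt(p(1 − p)/n), and repeat with independent preparations.

If you also want to claim that the fusion functions, test it in an exsY deletion mutant alongside the untagged gene. Take your percentage from the integrated strain and describe it as the fraction with detectable fusion.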